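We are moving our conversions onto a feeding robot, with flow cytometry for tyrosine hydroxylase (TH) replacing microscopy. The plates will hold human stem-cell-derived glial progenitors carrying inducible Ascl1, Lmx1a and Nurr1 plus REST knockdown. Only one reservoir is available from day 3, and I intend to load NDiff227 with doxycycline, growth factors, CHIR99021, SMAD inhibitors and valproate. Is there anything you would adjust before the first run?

Fill that reservoir with B27/Neurobasal, growth factors and 2 µg/mL doxycycline, continuing the induction begun the day after transduction. Drop CHIR99021, the SMAD inhibitors and valproate. However you feed or count them, glial progenitors become TH-positive about an order of magnitude less often in your intended mixture, and a general neuronal gate would hide the loss. Replication is limited, so hand-feed some wells the old mixture and compare TH at day 14. Do not share the reservoir with fibroblast conversions, which favor a different base and benefit from CHIR99021.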